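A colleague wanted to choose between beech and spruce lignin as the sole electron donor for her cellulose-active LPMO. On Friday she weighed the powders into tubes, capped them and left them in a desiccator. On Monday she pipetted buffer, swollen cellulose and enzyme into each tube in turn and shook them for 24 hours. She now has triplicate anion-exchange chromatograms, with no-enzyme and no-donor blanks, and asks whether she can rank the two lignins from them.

Most people would sum the oxidized sugar peaks, subtract the matching blank and compare the means, and that is the right analysis here.

The one thing I looked at twice was the weekend gap. When an LPMO depends entirely on lignin for electrons, leaving lignin and cellulose in warm buffer for a day before the enzyme arrives can depress the yield, even if all the liquid stays in the tube. The default is therefore to bring all three together fresh. Laboratories have had mixed results on this, and anyone planning a wet hold should first test it against immediate assembly.

Her lignin, however, spent the weekend as dry powder. It first met liquid on Monday, moments before the enzyme, and every tube was treated alike. There was no pre-incubation, so she has nothing to repeat or correct.

She should subtract each lignin's own no-enzyme background, confirm that the signal exceeds the no-donor level, and judge the difference against the scatter among triplicates. If one lignin is clearly ahead, she can choose it for these conditions.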